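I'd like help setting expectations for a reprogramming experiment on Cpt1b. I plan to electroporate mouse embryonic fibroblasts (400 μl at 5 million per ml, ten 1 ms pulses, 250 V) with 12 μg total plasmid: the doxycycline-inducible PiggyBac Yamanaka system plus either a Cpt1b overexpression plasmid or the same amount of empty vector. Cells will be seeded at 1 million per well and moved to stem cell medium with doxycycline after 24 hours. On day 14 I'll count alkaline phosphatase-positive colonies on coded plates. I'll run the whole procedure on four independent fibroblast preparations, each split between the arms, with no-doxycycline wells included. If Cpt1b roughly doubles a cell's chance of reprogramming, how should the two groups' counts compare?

Your colony count is roughly the number of surviving cells that acquire the Yamanaka system multiplied by each one's chance of reprogramming. Doubling that chance should double the count, provided delivery is comparable and colonies remain distinguishable.

Delivery does vary between electroporations, and each arm needs its own cuvette. However, both get the same cell preparation, pulse settings, total DNA and amount of reprogramming plasmid. I would roughly expect differences of a few tens of percent, in either direction. To erase your effect, delivery would have to be about halved consistently in the Cpt1b arm across four preparations, and nothing here suggests such a bias.

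Cpt1b also has to be present in the right cells at the right time. Plasmids electroporated together largely enter the same cells, so incomplete overlap should cost little: even 80% overlap would give a 1.8-fold increase. If the Cpt1b plasmid doesn't integrate, expression will fade over roughly the first week. Starting doxycycline at 24 hours gives good overlap with early reprogramming, although a null result would not exclude a role later on.

Finally, a million cells per well sounds crowded enough for colonies to merge and compress the ratio. But electroporation kills some, only a minority integrate the transposon, and few of those reprogram. Tens to a few hundred colonies is a reasonable rough expectation, which is countable in a six-well format.

On your assumption, expect about twice as many alkaline phosphatase-positive colonies with Cpt1b as with empty vector on day 14, for example 100 against 50, with essentially none in the no-doxycycline wells. Absolute counts may differ considerably between fibroblast preparations, but the ratios within preparations should scatter around two. The plan is suitable as it stands.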